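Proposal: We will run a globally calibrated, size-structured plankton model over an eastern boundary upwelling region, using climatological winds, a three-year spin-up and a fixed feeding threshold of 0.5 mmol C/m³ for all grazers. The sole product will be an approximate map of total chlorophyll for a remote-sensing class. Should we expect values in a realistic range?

Review: Applying one low-food limit across all consumer sizes can tilt competition among their prey. In this kind of model it can put Prochlorococcus first and diatoms last, even inshore, probably because the most efficient nutrient users are shielded too well. Anyone mapping those groups should let the threshold increase with grazer volume.

The failure lies in how biomass is divided, however, and the applicants want only a rough total. A shared fixed threshold gives plausible chlorophyll in just this sort of upwelling model. They can reasonably expect realistic values, and should keep their threshold, complete the spin-up and produce the map as proposed.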